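Anyone coupling pure amino esters would assume that their stereocentres survive. Long heating with base can nevertheless scramble them, probably by reversible proton removal, so that the product contains isomers absent from the starting materials.

Hydrochloric acid, used to unmask a phenol, can also replace bromine with chlorine on a very electron-rich ring, probably by reversing bromination. In each case an apparently single-purpose treatment yields a close relative of the expected molecule.

Consider a worked case.

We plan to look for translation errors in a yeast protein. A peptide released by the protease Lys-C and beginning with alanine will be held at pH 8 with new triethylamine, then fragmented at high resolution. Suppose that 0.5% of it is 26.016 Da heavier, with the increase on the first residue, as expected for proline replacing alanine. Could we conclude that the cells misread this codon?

We could not. The base is our single-purpose treatment, and the heavier peptide may be its close relative, inflating the error rate. Here, though, a contaminant is responsible, and it can be intercepted.

Even new or distilled triethylamine can contain acetaldehyde, which condenses with N-termini to add precisely this mass. Both explanations shift the b ions and spare the y ions. Repeat the preparation after mixing n-propylamine into the base at 7–9 mol% and waiting 20 minutes at room temperature. Process synthetic alanine peptide alongside, with untreated, pretreated and no base. An adduct should appear only with untreated base, whereas a true substitution should persist in the yeast sample after pretreatment.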